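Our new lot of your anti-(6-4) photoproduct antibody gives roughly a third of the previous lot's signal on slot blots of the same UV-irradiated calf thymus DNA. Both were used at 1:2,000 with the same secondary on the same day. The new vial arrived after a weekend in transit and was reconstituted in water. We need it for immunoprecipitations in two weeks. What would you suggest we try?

I'd first check that the antibody has fully dissolved and is at the expected concentration, then titrate it against the old lot. Your comparison points to the vial or lot, and a weekend in transit rarely harms a lyophilized antibody.

Confirm the diluent and volume against the new lot's datasheet, since fill amounts can differ. Spin the vial, check for material on the stopper, and mix gently for about 30 minutes without vortexing. An A280 reading will only help if the formulation has no carrier protein.

Next, blot a dilution series of your irradiated DNA, plus an unirradiated control, using the new lot at 1:500, 1:1,000 and 1:2,000 and the old at 1:2,000. Recovery at 1:2,000 means that dissolution was the problem. If a stronger dilution matches the old lot with clean background, the new lot has a lower effective titre and is probably usable. Persistently weak signal or visible precipitate suggests a damaged vial or poor lot that needs replacing.

Slot blots don't reliably predict immunoprecipitation, so run a small pilot this week. Compare your usual amount of old antibody with one, two and three times that amount of new, keeping within bead capacity. Include unirradiated DNA and a beads-only control, and denature the DNA consistently, since these antibodies generally bind lesions best in single-stranded DNA.

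Given your deadline, please send us both lot numbers, the blot images and your reconstitution and storage details now, and request a replacement, ideally from another lot, while you test. Save the remaining old lot for your essential samples, and aliquot the new one to avoid repeated freezing and thawing.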